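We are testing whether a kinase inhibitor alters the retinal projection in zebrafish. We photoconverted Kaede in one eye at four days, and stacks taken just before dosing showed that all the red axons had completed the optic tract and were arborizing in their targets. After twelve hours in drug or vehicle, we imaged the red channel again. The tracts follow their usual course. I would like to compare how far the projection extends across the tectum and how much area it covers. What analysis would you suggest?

Use your extent and area measurements, comparing each larva with its own starting image. Scores like these can miss a defect when treatment begins before axons reach a choice point, since some may stop there while others establish a normal-looking front. That situation calls for comparing tract width beyond the turn with width at the turn. Your red axons had already finished the journey before dosing, so none remained to be held up along it.

Code the stacks and align them to the same anatomical view. Outline the tectal neuropil, then apply one segmentation rule to the red signal throughout. Measure the covered area and the distance from the anterior neuropil border to the most posterior labeled terminal. Compare final values between treatments with the starting value as a covariate, counting each larva once and accounting for clutch.

Keep imaging settings constant, and use the vehicle group to gauge fading of the red signal. Describe any difference as an effect on the growth or maintenance of established terminals.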